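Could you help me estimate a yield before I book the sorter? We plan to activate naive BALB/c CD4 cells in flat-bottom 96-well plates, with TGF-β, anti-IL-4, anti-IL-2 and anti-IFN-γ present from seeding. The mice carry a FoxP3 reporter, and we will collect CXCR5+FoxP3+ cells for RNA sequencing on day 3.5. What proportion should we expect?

Before estimating, notice that your medium removes something the cells make for themselves, and that you need two properties at once. A factor that restrains one property may be sustaining the other. Taking it away then moves cells past the mixed state you want and into a different one.

That factor here is IL-2. Plenty of it suppresses CXCR5, which makes blocking it attractive, but the modest amount secreted in the well supports FoxP3 while still allowing CXCR5. With anti-IL-2, expect less FoxP3 and a shift towards CXCR5+FoxP3− cells. I can't put a number on the loss. Your reporter could also hide some of it by outlasting the protein, so you might sequence former FoxP3 expressers as Tfr-like cells.

Leave out the anti-IL-2, and don't substitute IL-6 and IL-21, which also erode culture-induced FoxP3. CXCR5 needs no separate driver, because TGF-β given at activation induces it too. Coat with anti-CD3 and anti-CD28 at 2 µg/mL each, and seed 4×10⁴ cells in 200 µL. Start with 5 ng/mL TGF-β and 10 µg/mL of each remaining antibody, add no IL-2, and don't replate. You can then plan for roughly 40% double-positives on day 3.5. That figure comes from one laboratory, so check it in a pilot with intracellular FoxP3 staining before booking.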